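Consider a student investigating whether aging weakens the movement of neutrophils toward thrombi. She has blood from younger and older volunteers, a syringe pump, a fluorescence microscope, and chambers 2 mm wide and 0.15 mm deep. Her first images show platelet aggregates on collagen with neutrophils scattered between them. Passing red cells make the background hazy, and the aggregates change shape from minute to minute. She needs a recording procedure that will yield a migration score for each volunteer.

The customary solution is to flush out the blood and film around stable thrombi, but the better picture comes at the cost of the behavior. Without flowing blood, healthy neutrophils crawl more slowly and cease to favor the upstream direction. Young and old could then appear equally impaired. Adding calcium and magnesium does not prevent this, and pausing the pump has a similar effect.

The probable explanation is that a thrombus emits attractants while it gains platelets. Flow draws these into a plume, which neutrophils climb against the current. This picture comes from modeling, and the attractant is unknown.

The student should therefore record in moving whole blood. She coats the chambers with 0.2 mg/mL fibrillar collagen and labels hirudinated blood with 1 µM DiOC6 and 2 µg/mL Hoechst, using it within three hours of collection. For width w, height h and wall shear rate γ, the pump rate is Q = γwh²/6. At 100 s⁻¹, she needs 45 µL/min, or 1.35 mL plus dead volume for half an hour. Faster flow is unhelpful, since chemotaxis becomes less consistent at 200 s⁻¹ and rolling dominates at 300–500 s⁻¹. After ten minutes of growth, she films for twenty, leaving the pump untouched.

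The changing shapes are handled by segmenting the thrombi at successive times. She distinguishes crawlers from rollers by their tracks and speed distributions, then measures speed, the angle of every step to the flow, and the gap between each cell center and the nearest thrombus edge. For each volunteer, she compares these gaps with those of equally numerous random tracks, matched in length and speed and given random starting points in that field.

Most healthy controls should show upstream bias and closer proximity than chance. If they do not, she checks flow, shear and thrombus growth. The size of the washout effect is poorly established, so she measures it in a separate flushed chamber.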